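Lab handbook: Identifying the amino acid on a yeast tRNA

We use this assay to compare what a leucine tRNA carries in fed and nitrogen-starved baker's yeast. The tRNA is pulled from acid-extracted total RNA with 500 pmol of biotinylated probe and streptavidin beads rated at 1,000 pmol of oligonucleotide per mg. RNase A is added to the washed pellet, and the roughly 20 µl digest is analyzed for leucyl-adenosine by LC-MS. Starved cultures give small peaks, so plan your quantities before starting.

The usual precaution is to add spare beads, but in a digest this small, doubling an adequate pellet can cost more than half the signal. The surplus captures little more and probably hinders digestion.

1. Calculate bead mass as 1.25 × probe ÷ rated capacity. Here, 0.625 mg covers the probe with little excess.
2. Hybridize 250 µg of RNA in 500 µl of 2× SSC, pH 4.8, for one hour at 50°C, then cool, capture and wash. Acidity protects the amino acid linkage.
3. Resuspend in 10 µl and digest for ten minutes with 11 µl of RNase A (1.5 U/µl) to release the product. Quench with 2.2 µl of 50% trichloroacetic acid.
4. Spike a fixed supernatant aliquot with internal standard. Multiply the analyte-to-standard ratio by total supernatant volume ÷ aliquot volume, because pellets retain varying amounts of buffer.
5. If peaks are weak, raise RNA input equally for both cultures. This supplies more target without enlarging the pellet.
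6. Try half, once and twice the calculated mass in triplicate, because evidence for the penalty is narrow. Always use the smallest mass giving near-maximal signal, so recovery differences cannot mimic starvation effects.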